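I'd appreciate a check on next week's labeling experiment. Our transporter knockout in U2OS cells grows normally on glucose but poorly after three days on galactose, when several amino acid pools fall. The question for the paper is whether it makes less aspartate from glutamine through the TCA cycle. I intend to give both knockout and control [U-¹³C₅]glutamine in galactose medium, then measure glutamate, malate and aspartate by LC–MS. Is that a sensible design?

Yes, use labeled glutamine as planned. It disappoints in galactose-grown cells when the target is serine synthesis, because little of its carbon reaches 3-phosphoglycerate. That question is better served by a brief spike of labeled glucose. Your target is aspartate, and glutamine feeds it efficiently through glutamate and the TCA cycle, so you should have plenty of precursor label.

Grow both lines on galactose for three days, adjusting the seeding to match cell numbers at harvest. Switch to warm galactose medium with [U-¹³C₅]glutamine at the usual concentration. Use dialyzed serum throughout to limit unlabeled glutamine. Quench at least three wells per line at 30 minutes, 2 hours and 6 hours.

After natural-abundance correction, divide each isotopologue by the sum of all isotopologues of that metabolite. Confirm that glutamate M+5 is substantial and comparable between lines. Then compare malate and aspartate M+4, which report the first oxidative pass, and inspect M+3 for a possible reductive contribution. Slower aspartate labeling together with a smaller pool would support reduced synthesis from glutamine.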